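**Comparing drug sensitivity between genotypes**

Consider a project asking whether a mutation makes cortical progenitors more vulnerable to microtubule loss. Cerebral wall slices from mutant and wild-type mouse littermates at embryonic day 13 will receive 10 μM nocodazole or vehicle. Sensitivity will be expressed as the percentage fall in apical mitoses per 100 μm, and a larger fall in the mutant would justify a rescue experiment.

Measure apical length in each genotype before calculating sensitivity. In mouse slices of this age, the treatment lengthens the surface approximately 1.2–1.3-fold, producing a density fall near 20% without any mitoses being lost. Since laboratories obtain differing results, use your own counted sections.

Trace between the same landmarks in matched sections and, within each genotype, divide treated length by vehicle length. Where the surface has lengthened, multiplying treated density by that genotype's ratio provides a workable correction along one axis. Decide on the rescue experiment from the recalculated falls.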